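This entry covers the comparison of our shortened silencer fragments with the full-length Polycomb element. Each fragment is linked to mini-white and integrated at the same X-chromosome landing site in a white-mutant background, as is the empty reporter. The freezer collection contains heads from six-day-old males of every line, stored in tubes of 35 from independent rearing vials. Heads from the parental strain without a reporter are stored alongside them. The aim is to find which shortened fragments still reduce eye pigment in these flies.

The usual approach is to read repression directly from a pigment ratio, which fails if homozygotes are compared with heterozygotes on the assumption that two copies give double. Mini-white alone can greatly exceed a doubling at some sites, hiding pairing-sensitive silencing. Such experiments require the test heterozygote/homozygote ratio to be divided by the same ratio for the empty reporter at that site.

This collection consists of males with an X-linked insertion. Each has one reporter copy and no second X, so that problem cannot arise. Use the direct comparison between lines.

1. Take at least three tubes per line, including the full-length and empty reporter lines. Separate rearing vials provide the biological replication.
2. Extract all tubes in equal volumes, and read them in one session within the instrument's linear range. This keeps handling differences from resembling repression.
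3. Subtract the reading from the reporter-free parental heads. Background otherwise makes pale lines seem less repressed than they are.
4. Divide mean empty reporter pigment by mean pigment for each fragment line. This gives a repression index, for which values above 1 indicate repression and values below 1 indicate activation.
5. Carry the uncertainty of both means into each index, and flag lines near background. Very small denominators cannot support a precise ranking.
6. Compare each shortened fragment with the full-length element. A similar index suggests that repression is retained, while a fall toward 1 suggests that the removed DNA contributes to it.
7. Report the pigment values and indices as single-copy repression in male eyes at this site. Position affects these elements, so confirm any general claim at other sites, each with its own empty reporter.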